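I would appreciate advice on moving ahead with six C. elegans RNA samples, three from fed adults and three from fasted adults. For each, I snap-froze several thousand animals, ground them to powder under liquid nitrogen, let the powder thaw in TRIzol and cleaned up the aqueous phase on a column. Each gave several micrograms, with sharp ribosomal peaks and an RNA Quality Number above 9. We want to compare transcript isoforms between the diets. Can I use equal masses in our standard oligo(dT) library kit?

Yes, go ahead with equal inputs. A healthy yield can mislead when worms have first been warmed in detergent and proteinase K, because RNA can fragment during that digestion without being lost. Bead-milling undigested animals is the remedy in that case. Your worms were broken while frozen and thawed in denaturant, so they never underwent slow lysis, and your traces confirm intact RNA.

There is no reason to extract again. Dilute to the kit's recommended input, prepare all six libraries together, and perform the routine cDNA size check before sequencing.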